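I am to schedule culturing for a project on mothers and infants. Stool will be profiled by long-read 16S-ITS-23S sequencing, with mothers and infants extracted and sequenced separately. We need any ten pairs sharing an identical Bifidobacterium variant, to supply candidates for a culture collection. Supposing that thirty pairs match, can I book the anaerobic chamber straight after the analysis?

Cross-contamination between partners is the first worry, but their samples are never processed together.

I am also selecting from a copied mixture, where poorly recovered members can vanish. It reminds me of transfer RNA genes dropping out of short-read assemblies because they lie in long repeats. These profiles can miss a genus at 10% or more while finding it in other samples, so neither depth nor other positives would cap its abundance in a negative. The cause is unknown and labs' experiences vary, so I would check with different primers before interpreting any zero.

But this job interprets none. Dropout could hide additional matching pairs, yet it cannot create a shared sequence. We need any ten, and thirty is already enough, however many go unseen.

I will book the chamber for directly after the analysis, choose ten of the matching pairs, and thaw their twenty samples for plating.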